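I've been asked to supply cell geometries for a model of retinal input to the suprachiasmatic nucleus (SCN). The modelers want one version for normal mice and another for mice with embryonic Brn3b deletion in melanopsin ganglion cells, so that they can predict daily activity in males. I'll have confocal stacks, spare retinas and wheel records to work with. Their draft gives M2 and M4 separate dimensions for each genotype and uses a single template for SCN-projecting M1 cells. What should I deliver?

First I must split that M1 template and measure it in each genotype. These cells are known as Brn3b-negative because they outlast Brn3b-driven toxin ablation, yet their somas and arbors shrink in this knockout. With a shared template, the model would have the wrong dimensions for its main input and would push any difference onto other cells.

To find them, I can put 150 nl of retrograde, Cre-dependent AAV reporter, at about 8 × 10^12 GC/mL, into the SCN bilaterally in our Opn4-Cre animals. I'll count labeled cells and trace them at corresponding retinal locations, so that position doesn't masquerade as genotype. I expect melanopsin cell numbers to hold steady, with M1, M2 and M4 all smaller and richer in melanopsin mRNA.

The model also needs a demanding behavioral target. Both genotypes entrain, so reproducing that would prove little. I'll record three weeks at 100 lux on a 12:12 cycle and extract amplitude, light-phase running and onsets from the final eight days. The knockout version should be judged against the males' flatter rhythm, extra daytime activity, and earlier, more scattered starts.

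Should the model have Brn3b acting within these M1 cells? That is only one possibility. I'll hybridize control and knockout retinas together, with ablation survivors if we have any, and verify excision so that leftover transcript doesn't inflate my background. If most control cells lie above that background, I'll annotate them as low-expressing and propose deleting Brn3b in them alone. If only some do, I'll suggest allowing a mixed population. If none do, I'll write "undetected" and suggest indirect or earlier action.

Whichever annotation applies, I'll deliver two measured M1 geometries and the graded activity measures for each genotype.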